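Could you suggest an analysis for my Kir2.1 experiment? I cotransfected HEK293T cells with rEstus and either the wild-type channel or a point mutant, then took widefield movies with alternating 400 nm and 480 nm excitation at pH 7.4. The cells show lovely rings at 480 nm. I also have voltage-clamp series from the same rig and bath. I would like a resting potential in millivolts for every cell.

Base everything on those rings. Their dark centers may conceal compartments whose sensor fluoresces strongly at 400 nm without following surface voltage. Averaging entire cells would give uneven, falsely positive shifts that could resemble loss of channel function. A sensor-free blank cannot remove them, and calibration compensates only for their average.

1. Skip the opening second of each movie to let photoswitching settle.
2. Draw a ribbon covering just the ring at 480 nm. Inspect it at 400 nm, erasing poorly localized stretches and any that meet internal puncta.
3. Read that same ribbon at both wavelengths and form R = (mean F480 − background480)/(mean F400 − background400).
4. Treat your clamp series likewise and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
5. Obtain V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], distrusting cells near a plateau.

The benefit of ribbons is documented only qualitatively, so try several widths and go thinner if interior pixels pull R down. Finally, confirm that 1 µM gramicidin brings both groups close to 0 mV.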